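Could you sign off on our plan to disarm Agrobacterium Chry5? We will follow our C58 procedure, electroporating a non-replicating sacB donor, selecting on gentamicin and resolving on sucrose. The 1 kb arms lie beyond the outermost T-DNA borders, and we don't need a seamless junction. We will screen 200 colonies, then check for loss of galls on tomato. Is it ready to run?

Leaving some T-DNA behind is a common concern, but your arms enclose all of it. What catches my eye is the assumption that close relatives will incorporate transient DNA equally well. They may not, and when the opening step yields nothing, later steps merely sort background.

In your plan, sucrose can reveal deletions only after the donor has integrated. Suicide donors that work in other strains can give no crossovers in Chry5, and the reason is unknown. You could test all 200 colonies in vain and blame sacB, although neither better killing nor another 200 would help.

Use a replicating donor, which can succeed in this strain, at a frequency not yet established. Take a borderless pVS1 backbone with sacB and eforRed, and place spectinomycin resistance plus sfGFP, bounded by direct FRT repeats, between your arms. Select on 100 µg/mL spectinomycin, then give eight colonies separate overnight cultures without antibiotics. Plate on M9 with spectinomycin and 10% sucrose. Red colonies still have the backbone, so restreak those that are only green. Confirm replacement with primers beyond both arms, excise with Flp, and sequence before the tomato test.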